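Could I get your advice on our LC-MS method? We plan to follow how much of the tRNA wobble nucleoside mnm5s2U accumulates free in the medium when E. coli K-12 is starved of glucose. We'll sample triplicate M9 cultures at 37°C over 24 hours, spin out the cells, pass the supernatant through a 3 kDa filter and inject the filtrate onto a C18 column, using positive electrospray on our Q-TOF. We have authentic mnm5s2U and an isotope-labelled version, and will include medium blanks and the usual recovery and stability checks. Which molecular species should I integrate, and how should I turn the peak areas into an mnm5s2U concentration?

The choice depends on whether the nucleoside reaches the detector in the same form as your standard. Starving cells may release intact tRNA, fragments and nucleotides as well as free nucleoside. Your filter removes the large material and nucleases, while smaller phosphorylated pieces have different masses and should separate chromatographically. Since you want the free pool, there is no reason to digest anything.

The sulfur deserves a thought, because a free thiol in aerated medium could end up as a disulfide. Here, though, it is predominantly a thione, so I would not expect a substantial dimer pool. Oxidative desulfuration is possible, but it yields different compounds, and your stability checks should expose appreciable loss during handling. Anything degraded or taken up again in the culture is simply no longer free mnm5s2U, so the result describes net accumulation rather than total release.

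M9 also carries plenty of sodium, potassium and phosphate through the filter. This polar nucleoside will elute early on C18, where those salts can suppress ionisation and divert signal into adducts. Some ions may also lose ribose in the source, giving the protonated base near m/z 172.054. However, a co-eluting labelled standard undergoes these processes in nearly the same proportions, so they cost sensitivity without materially biasing the ratio. Adding up adducts and fragments would mostly add noise.

I would integrate the singly protonated monomer, [M+H]+ at m/z 304.096, in a narrow mass window at the authentic standard's retention time, together with the corresponding labelled ion. Add a fixed amount of label to each supernatant before filtration so that membrane losses cancel too. Divide the unlabelled area by the labelled area, and read the concentration from a curve of authentic standard in M9 containing the same amount of label, correcting for any dilution not shared by the calibrants. I am confident that this ordinary isotope-dilution approach, with the checks you already plan, will answer your question.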